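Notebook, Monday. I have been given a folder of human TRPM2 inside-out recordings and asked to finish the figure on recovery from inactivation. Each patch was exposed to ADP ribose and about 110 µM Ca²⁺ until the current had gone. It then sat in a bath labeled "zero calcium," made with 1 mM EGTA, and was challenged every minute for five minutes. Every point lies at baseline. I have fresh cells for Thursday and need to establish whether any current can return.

That "zero calcium" bath really holds about 1 nM free Ca²⁺. Inactivated human TRPM2 seems to grip Ca²⁺ tightly enough to stay trapped at that level, so I cannot read these baseline points as permanent loss.

Free Ca²⁺ is roughly the chelator's apparent dissociation constant times total contaminating Ca²⁺, divided by unbound chelator. I therefore want both higher affinity and more chelator. On Thursday I will use 10 mM CDTA in 140 mM Na-gluconate and 10 mM PIPES, pH 7.1, for a calculated low picomolar level. Mg²⁺ stays out because it ties up CDTA, and ADP ribose stays out because it favors the trapped state.

Each inactivated patch will get three minutes of EGTA and a probe, then three minutes of CDTA and another. Probes will last only 1–2 s, as recovered channels shut down again quickly. If only CDTA restores current, I will vary the wash duration and fit a time constant and plateau. I expect incomplete recovery, and with only qualitative evidence behind this, that paired control belongs in the figure.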